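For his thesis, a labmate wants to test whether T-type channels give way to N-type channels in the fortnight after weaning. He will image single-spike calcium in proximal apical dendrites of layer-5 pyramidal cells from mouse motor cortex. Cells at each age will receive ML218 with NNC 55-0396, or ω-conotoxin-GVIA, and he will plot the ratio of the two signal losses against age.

Neither half of that ratio can be taken at face value. In young mouse layer-5 dendrites at this position, conotoxin increases calcium, because BK channels lose their activation and the spike broadens. The T-type drugs decrease calcium but also make the spike smaller. Whether the smaller spike accounts for any of that decrease has not been shown. An age trend could thus reflect changing effects on the spike.

His priority should be to measure spike height and width at the imaged segment, before and after each treatment and vehicle, at every age. Published outcomes vary with the lab and preparation, so he cannot borrow this control.

He should also block BK locally with 1 μM iberiotoxin and then add 1 μM conotoxin, whatever conotoxin did alone. The reduction from the iberiotoxin level estimates N-type influx under a broadened spike, which need not equal its usual contribution.

Shares are justified only where selective block reduces calcium and spares the waveform. I recommend replacing the ratio with separate plots of each drug-sensitive fraction, shown beside the spike measurements.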